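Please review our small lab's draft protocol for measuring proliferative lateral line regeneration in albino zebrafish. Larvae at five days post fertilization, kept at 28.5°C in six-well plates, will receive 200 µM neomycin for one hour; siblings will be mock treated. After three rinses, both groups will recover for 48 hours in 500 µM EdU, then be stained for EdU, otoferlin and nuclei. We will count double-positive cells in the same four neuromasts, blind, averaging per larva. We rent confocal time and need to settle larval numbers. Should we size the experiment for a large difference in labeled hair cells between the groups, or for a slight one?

Your effect size depends on how many new hair cells each group makes during labeling. At five days a neuromast has roughly ten to fifteen hair cells, and an hour in 200 µM neomycin kills most of the mature ones. Most are replaced within 48 hours, chiefly by supporting cells that divide to give pairs of hair cells. With EdU present throughout, you should see perhaps five to ten double-positive cells per neuromast. Mock-treated neuromasts also grow and turn over, but should add only around one to three. These are estimates, but the expected gap is severalfold.

The most plausible way to lose that gap is through the long EdU exposure, since incorporated EdU can stall cells. However, its toxicity tends to appear in subsequent cycles, whereas a hair cell precursor needs only one labeled division before differentiating. Uptake from the bath is also inefficient, and as I recall, 500 µM is an ordinary concentration for labeling regenerating neuromasts. It may trim your counts, but is unlikely to erase the difference.

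Immature hair cells that survive neomycin will be unlabeled, so they cannot inflate your result. The latest-born cells may not yet express otoferlin, but most divisions occur during the first day, leaving time to differentiate. Albino larvae have functional neuromasts, and their lack of melanin helps imaging. Your blind counts of the same neuromasts, averaged per larva, already deal with positional variation and pseudoreplication.

Even a cautious difference of three cells, with an assumed standard deviation of two between larvae, needs only about eight or nine larvae per group for 80% power at a two-sided 5% level. The risk of the difference being slight is low, so size for a large one and run the protocol as written, with about ten to twelve larvae per group.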